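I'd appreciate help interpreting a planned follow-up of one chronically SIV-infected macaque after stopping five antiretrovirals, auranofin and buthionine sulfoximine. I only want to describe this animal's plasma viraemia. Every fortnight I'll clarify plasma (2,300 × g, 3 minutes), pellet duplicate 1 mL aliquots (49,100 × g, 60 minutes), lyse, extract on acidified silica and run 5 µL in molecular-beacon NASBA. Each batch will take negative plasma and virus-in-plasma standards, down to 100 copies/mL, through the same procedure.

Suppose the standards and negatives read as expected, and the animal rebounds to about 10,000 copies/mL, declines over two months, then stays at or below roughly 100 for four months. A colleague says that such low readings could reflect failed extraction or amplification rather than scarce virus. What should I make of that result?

Let's ask what lights the beacon: amplified RNA matching the SIV primers and probe. Scarce virus and a failed reaction both leave it dark, so we need something that separates them.

If pelleting, extraction or amplification had failed across a batch, we would lose the standards too, because they travel the whole route in plasma. They read correctly down to 100 copies/mL. Sporadic pellet loss would give discordant duplicates, and could hardly hide virus over eight or nine bleeds.

Could something peculiar to this animal hide the signal? An inhibitor or a target-site mutation would escape our standards, but it would have to appear after the rebound and suppress readings about a hundredfold for months. We've already measured this animal's virus at 10,000 copies/mL, the drugs are being cleared, and pelleting and silica washing remove most inhibitors. With unchanged collection tubes, inhibition is unlikely. A mismatched variant taking over is possible, but nothing here suggests it. Spiking a late sample and testing a second target would check these directly, though we needn't wait for that.

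We should read this as a real rebound followed by four months of low plasma viraemia, at or below roughly 100 copies/mL at the fortnightly samples. We report lower readings as below the validated limit, without claiming that virus is absent.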